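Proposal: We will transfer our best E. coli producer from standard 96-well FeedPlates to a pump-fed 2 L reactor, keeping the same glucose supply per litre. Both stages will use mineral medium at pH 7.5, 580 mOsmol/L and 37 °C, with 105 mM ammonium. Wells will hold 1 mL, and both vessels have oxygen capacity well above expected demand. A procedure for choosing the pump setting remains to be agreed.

Review: Oxygen transfer is the customary objection to such a scale-up, but your spare capacity answers it. My concern is that you are equating a metered supply with a passive one. A pump delivers what it is set to, whereas a submerged reservoir responds to its surroundings, so its rate belongs to the liquid in which it was measured.

For your plates, the nitrogen source is part of that dependence. Measurable delivery drops by about half as ammonium rises to 20 mM, then stays level through your concentration. A reaction between ammonia and the embedded glucose may be responsible. A rate from ammonium-free buffer, however carefully matched, would have you feeding the reactor twice as fast as the wells and blaming any change in productivity on scale.

Please specify a calibration in the uninoculated production medium at 37 °C. Assay three separate wells per time point throughout the run, weigh for evaporation, and omit points above about 13 mg, where release saturates. Fit a slope and an intercept. Expect roughly 0.093 mg/h per well, equivalent to a pump setting of 0.093 g per litre per hour, and represent the intercept, about 0.9 g/L, as starting glucose. The pump itself needs no ammonium correction.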